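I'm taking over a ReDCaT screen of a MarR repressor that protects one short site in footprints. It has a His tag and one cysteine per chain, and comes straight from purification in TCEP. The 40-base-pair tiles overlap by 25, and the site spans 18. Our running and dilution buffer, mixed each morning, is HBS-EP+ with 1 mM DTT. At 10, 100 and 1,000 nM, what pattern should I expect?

The site might be split between tiles, except that the overlap is longer than the site itself.

More interesting is that I'm measuring mass with a protein that could link to itself, which can swell signals until good and bad targets look alike. An oxidized MarR repressor with a single cysteine can respond strongly on every tile, probably through disulfide-linked multimers. But that requires the cysteines to oxidize. Mine arrive reduced and meet fresh DTT in both the dilution tube and the flow cell, which is the condition under which specific sites show up.

I'll therefore run the screen as written. I expect one or two neighbouring tiles to rise above the rest, perhaps clearly only at the higher concentrations. Then I'll truncate and align the positives to define the operator.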